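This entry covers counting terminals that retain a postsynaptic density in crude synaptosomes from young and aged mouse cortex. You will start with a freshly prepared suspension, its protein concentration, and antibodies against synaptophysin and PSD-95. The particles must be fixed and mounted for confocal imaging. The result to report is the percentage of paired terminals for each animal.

1. Work promptly in cold PBS with minimal pelleting, because even unfixed synaptosomes aggregate.
2. Fix for 10 minutes with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS. Formaldehyde clumps suspended particles, even when brief, cold and quenched, and can create false pairs.
3. Add 50 mM glycine for 30 minutes at 4°C to inactivate leftover EGS.
4. Leave on polylysine glass for one hour without spinning. Opposite charges provide attachment.
5. Before trusting pairs, process a mixture of separately dyed aliquots. Two-color particles suggest aggregates.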